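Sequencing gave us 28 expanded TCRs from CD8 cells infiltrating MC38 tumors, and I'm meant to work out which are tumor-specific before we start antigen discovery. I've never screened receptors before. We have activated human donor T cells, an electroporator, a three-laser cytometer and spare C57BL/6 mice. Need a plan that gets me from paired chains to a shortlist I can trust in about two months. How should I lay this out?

I'd screen all 28 by mRNA electroporation into your human T cells, then confirm hits in mouse cells. Co-deliver mouse CD8α and CD8β, because human CD8 binds H-2 poorly and you'd miss coreceptor-dependent receptors.

Spend weeks one to three ordering 2A-linked chains with mouse constant regions in a T7 vector and making capped, polyadenylated RNA. Meanwhile, make B2m-knockout MC38 and pilot everything with OT-I against titrated SIINFEKL on targets, including splenocytes.

Screen in weeks four and five, in two donors, using about 2 µg of each RNA per million cells. After four to six hours' rest, coculture 50,000 T cells 1:1 overnight with MC38, its knockout or medium. Use your implanted MC38 stock, pretreated with 20 ng/mL mouse IFNγ for 24 hours and washed. Read human CD137 on live, mouse TCRβ-positive, mouse CD8-positive cells. Keep receptors reproducibly threefold above OT-I on unpulsed MC38 and quiet on the controls.

Counterscreen on fresh and cultured, dye-labeled B6 splenocytes for five hours, reading CD107a alongside TNFα, since weak self-reactivity can trigger degranulation with barely any cytokine. Add anti-human CD107a at the start, then brefeldin A and monensin after an hour. Drop receptors with either marker reproducibly three standard deviations above background (the higher of medium or OT-I). The rest are provisionally tumor-specific.

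In weeks six to eight, retrovirally transduce hits into B6 CD8 cells and confirm IFNγ and killing. Start with this route if human background is high in the pilot. Retest well-expressed negatives against fresh tumor digest, so implant mice around week four.

Include B16 or EL4 during confirmation, since recognition suggests a shared antigen. Test the retroviral p15E peptide too, as it's a common MC38 target and could save you some discovery work.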